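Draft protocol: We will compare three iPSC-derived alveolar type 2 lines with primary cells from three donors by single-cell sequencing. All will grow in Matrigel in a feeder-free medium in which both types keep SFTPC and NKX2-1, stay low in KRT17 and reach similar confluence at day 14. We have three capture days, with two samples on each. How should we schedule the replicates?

Comments: Any schedule depends on whether one regime is fair to cells of different origin. Uniform treatment can sink a good candidate, as light read trimming hampers the assembler SOAPdenovo-Trans while suiting Trinity.

That happens only if the regime suits one side poorly. In CK+DCI, the MRC5 fibroblasts that primary cells need lower SFTPC in derived cells and induce a KRT17-positive subset, so those are benchmarked feeder-free and plated two weeks later. Your medium preserves both identities without feeders, and growth keeps pace, so matched conditions are appropriate.

1. Pair one line with one donor for each capture day.
2. Plate each pair together, 14 days ahead, and feed identically.
3. Capture live cells from both in one session.
4. Treat lines and donors as the replicates.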